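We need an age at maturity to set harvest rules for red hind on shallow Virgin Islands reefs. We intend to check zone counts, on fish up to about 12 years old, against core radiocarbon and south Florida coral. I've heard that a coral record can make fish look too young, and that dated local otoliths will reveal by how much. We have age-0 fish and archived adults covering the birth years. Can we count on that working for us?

Yes. North Caribbean red hind mostly read below Florida coral, by about 5‰ in the 1990s, so matching it makes them about two years too young. That would make maturity look early.

Measure Δ14C in 8 to 10 age-0 otoliths and adult edges across your birth years, dating each to its formation midpoint. Average otolith minus coral, then divide that mean and its confidence limits by the coral's absolute slope to get the age error. Retain the coral if the error is within about a year without a trend. Otherwise, begin with a local known-age series.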